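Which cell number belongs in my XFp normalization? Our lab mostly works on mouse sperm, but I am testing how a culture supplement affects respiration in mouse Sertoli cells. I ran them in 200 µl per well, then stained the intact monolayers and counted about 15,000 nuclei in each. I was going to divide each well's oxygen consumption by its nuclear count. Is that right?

Divide each rate by that well's full nuclear count, as you planned. A different denominator is needed when cells are dispersed through the medium, as free-swimming sperm are. Then only about 1% lie within the 2 µl measuring chamber, and you divide by cells per µl × 2 µl. Your intact monolayers show that the cells stayed on the bottom, where the chamber forms, so ordinary normalization applies. Using the suspension correction on these Sertoli cultures would overstate their respiration about 100-fold.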